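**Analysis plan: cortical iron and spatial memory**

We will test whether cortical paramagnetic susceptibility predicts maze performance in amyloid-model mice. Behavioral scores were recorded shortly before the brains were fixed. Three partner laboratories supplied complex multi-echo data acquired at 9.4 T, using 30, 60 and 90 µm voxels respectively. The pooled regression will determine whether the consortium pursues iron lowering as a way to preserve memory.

In fixed plaque-bearing cortex, the balance between DECOMPOSE-QSM components depends on voxel size. Coarser sampling increases the paramagnetic mean (PCS) while decreasing diamagnetic magnitude (|DCS|). Pooling native maps could therefore create or conceal an association if maze scores also differ between laboratories. Taking a ratio would not help, because the components do not shrink together.

**Processing.** We will denoise the complex data, retain echoes at about 3–15 ms, and crop the finer acquisitions in k-space to 90 µm, preserving each field of view. Unwrapping, background removal, per-echo inversion and decomposition will then be run afresh with common physical kernel sizes. Resampling completed maps would leave reconstruction bias unmatched.

**Bias estimate.** Since the effect is not widely replicated, we will borrow no correction factor. We will reconstruct the finest scans at 30, 45, 60 and 90 µm and plot net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS).

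**Inference.** Only 90 µm cortical means, excluding vessels and artifacts, will enter the regression, with laboratory as a covariate. Attributing an association to iron will require supporting ferritin histology.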